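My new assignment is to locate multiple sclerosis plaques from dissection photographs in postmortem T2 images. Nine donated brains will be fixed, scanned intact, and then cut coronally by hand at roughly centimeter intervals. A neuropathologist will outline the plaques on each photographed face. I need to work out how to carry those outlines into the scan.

Faces cut by hand generally match curved MRI surfaces, so in-plane warping would leave my outlines misplaced.

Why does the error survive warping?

The plane samples some anatomy at the wrong depth, and movement within it cannot change depth.

I'll therefore finish by optimizing in-plane and through-plane displacements together, leaving room beyond the 6.5 mm that depth shifts sometimes reach. I'll inspect gray-white contours bilaterally and at the midline. For lingering mismatches, separate hemisphere fits, blended and rechecked, are worth trying, though thinly supported. Otherwise, I'll transfer the plaques using the single bilateral fit.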